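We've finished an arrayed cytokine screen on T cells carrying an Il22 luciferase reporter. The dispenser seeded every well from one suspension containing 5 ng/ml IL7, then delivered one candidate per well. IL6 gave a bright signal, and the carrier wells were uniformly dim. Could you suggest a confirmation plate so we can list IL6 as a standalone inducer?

The customary confirmation repeats the hit against carrier in the same medium, but that preserves any help from IL7. Dim controls cannot exclude synergy with IL6. The precedent is a single lymphoma line, so let your plate decide.

Dispense washed cells into a grid of 0, 1, 10 and 50 ng/ml IL6 against 0 and 5 ng/ml IL7, with positive controls at both levels. Divide luminescence by viable cell number, then subtract the matching carrier value. List IL6 as standalone only if it works without IL7, and verify secretion by IL22 ELISA.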